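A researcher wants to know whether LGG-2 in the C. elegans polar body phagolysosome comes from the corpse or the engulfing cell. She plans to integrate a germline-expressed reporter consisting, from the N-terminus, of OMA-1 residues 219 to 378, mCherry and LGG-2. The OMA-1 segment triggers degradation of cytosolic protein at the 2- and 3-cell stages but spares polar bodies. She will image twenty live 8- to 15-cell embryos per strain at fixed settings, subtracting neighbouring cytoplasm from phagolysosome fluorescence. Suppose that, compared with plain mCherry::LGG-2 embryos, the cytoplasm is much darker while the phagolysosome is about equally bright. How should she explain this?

Your comparison depends on the host pool disappearing before it can supply the phagolysosome. The second polar body separates during meiosis, well before degradation starts, and is engulfed at around the four-cell stage. Imaging follows roughly 20 to 40 minutes after degradation, and little new reporter should be made and mature in that time. The order of events therefore suits your purpose.

Could leftover host reporter still supply the signal? A polar body roughly 2 µm across occupies about 4 fL in an embryo of about 25 pL, so even a small remnant contains enough molecules. However, if the cytosolic concentration falls, say, fivefold to tenfold, recruitment should fall too. Even saturable sites would fill increasingly with endogenous, untagged LGG-2. Reporter sheltered in earlier autophagosomes could contribute, but it would have to provide nearly all the normal signal to explain unchanged brightness, which is less likely.

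The degron might also alter targeting, but it sits at the N-terminus, separated from LGG-2 by mCherry, leaving the C-terminal lipidation site free. Defective targeting should reduce recruitment, and would hardly reproduce the normal intensity in the normal place.

Finally, darker cytoplasm means subtracting less background, which could conceal some loss. That error is at most about the difference between the two cytoplasmic intensities, or roughly a fifth of the raw signal for a spot five times brighter than control cytoplasm. It would change the interpretation only for a barely visible spot, which your raw values will reveal.

The best explanation is that most of the phagolysosomal LGG-2 arrives with the polar body, where the reporter escaped degradation. A mainly host-derived signal should have dimmed with the cytoplasm. You can conclude that the corpse is the main source, while allowing for a smaller contribution from the engulfing cell.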